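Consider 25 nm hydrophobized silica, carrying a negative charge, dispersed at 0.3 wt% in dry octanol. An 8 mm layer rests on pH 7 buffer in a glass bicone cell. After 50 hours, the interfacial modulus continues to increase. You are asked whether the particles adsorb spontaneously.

Does the increase prove adsorption?

No. Dissolved water appears to clump the particles, which then sink onto even a repelling interface and raise the modulus.

Would presaturating the octanol decide the matter?

No. Clumping could simply begin sooner.

What should you do?

The mechanism is inferred, so test it. Monitor haze and supernatant concentration for 50 hours in glass, 8 mm deep, using dry, partly wet and saturated octanol, and dry octanol over buffer. Separately, measure pendant drop tension with and without particles. Haze without a tension decrease points to sediment.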